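Materials that are greasy or stick to themselves can give less response as their concentration rises. Nanopore sensors, for example, identify peptide contaminants by the brief dip in current as each enters a tiny channel. Heavy loading produces lingering blockages and fewer usable events, possibly through sticking or double entry. A sparse record can thus mean either too little material or too much.

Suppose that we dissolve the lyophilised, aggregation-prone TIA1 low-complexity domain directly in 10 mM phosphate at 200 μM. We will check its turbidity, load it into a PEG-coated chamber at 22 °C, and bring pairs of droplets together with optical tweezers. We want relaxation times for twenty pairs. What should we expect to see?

This plan also tries an adhesive substance only at high loading, where useful events may have dwindled. Mergers are the counterpart of clean current dips, and their absence could get the protein wrongly classed as solid.

The TDP-43 low-complexity domain gives smaller, nonfusing droplets when concentrated, and eventually less turbidity, for reasons still unproven. Suspect the same of TIA1, and search for a narrow fusion window lower down.

1. Find the lowest concentration that gives droplets, and prepare twofold steps upward.
2. Match final pH and image at equal ages.
3. Never assume that a faint sample is near saturation. Dilute it with the same buffer and watch for several minutes. Larger droplets or increased cloudiness would indicate overshoot.
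4. Trap pairs at the concentration where droplets are large and the greatest fraction of contacts merge.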